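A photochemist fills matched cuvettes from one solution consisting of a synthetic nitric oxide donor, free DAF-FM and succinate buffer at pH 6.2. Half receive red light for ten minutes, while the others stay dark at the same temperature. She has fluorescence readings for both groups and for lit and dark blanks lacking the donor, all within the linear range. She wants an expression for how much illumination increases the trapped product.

In living cells, the light term depends on respiratory fuel: it can be positive with pyruvate, absent without substrate and negative with succinate. These cuvettes hold no cells or mitochondria, so succinate simply sets the pH and the usual derivation applies.

Let k be fluorescence per unit product, D the product formed in darkness, and L the extra formed by light. After subtracting matching blanks, dark = kD and lit = k(D + L). Therefore 100 × (lit − dark)/dark = 100L/D, the percent increase she wants. No pyruvate is needed.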